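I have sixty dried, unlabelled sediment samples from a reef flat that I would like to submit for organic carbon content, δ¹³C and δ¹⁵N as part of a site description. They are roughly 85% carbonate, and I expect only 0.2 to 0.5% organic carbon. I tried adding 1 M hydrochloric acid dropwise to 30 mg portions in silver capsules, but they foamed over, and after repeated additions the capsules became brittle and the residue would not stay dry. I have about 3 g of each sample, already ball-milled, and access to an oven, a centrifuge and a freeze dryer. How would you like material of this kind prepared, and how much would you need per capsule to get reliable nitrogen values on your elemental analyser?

I would decarbonate in centrifuge tubes for carbon and run nitrogen separately on untreated powder, since acid can shift δ¹⁵N. Your residue stayed wet because calcium chloride absorbs moisture.

Weigh 1 g into a preweighed 50 ml tube and add 25 ml of 1 M HCl in small portions. Leave it loosely capped overnight, then confirm that fresh acid causes no fizzing. Centrifuge, rinse three or four times with deionised water, keeping the fines, then freeze-dry, reweigh and homogenise.

Expect about 150 mg of residue at 1.3 to 3.3% carbon, so 15 to 25 mg per tin capsule should do. Multiply the measured carbon content by the residue's fraction of the starting mass. Rinsing loses some soluble organic carbon, so report the result as acid-insoluble. If you need the total, keep the acid and rinses for DOC analysis.

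Assuming a C:N near 10, 100 mg of untreated powder holds 20 to 50 µg of nitrogen. Many analysers need roughly 40 to 100 µg, so confirm the facility's minimum, its carbonate load limit and whether it can trap CO₂. If that falls short, use 30 to 50 mg of residue and note the acid treatment.

Send three contrasting samples first to settle the weights, then duplicate every tenth sample and include a procedural blank.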